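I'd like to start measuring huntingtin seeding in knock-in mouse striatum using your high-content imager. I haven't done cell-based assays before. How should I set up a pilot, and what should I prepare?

Start with one 96-well plate that asks whether striatum from your oldest knock-in mice can be distinguished from wild type. Request an established huntingtin exon 1 fluorescent reporter line, ideally in HEK293 cells, that stays diffuse until seeded, since very long repeats aggregate spontaneously. Allow two or three weeks to learn the culture with an experienced colleague, test for mycoplasma and freeze stocks.

Prepare snap-frozen striata from three knock-ins and three wild-type littermates, recording age and CAG length. You also need a positive control, preferably sonicated exon 1 fibrils or late-stage R6/2 brain. Homogenise at 10% weight per volume in cold PBS with protease inhibitors, sonicate, and clarify at about 2,000 g for five minutes, as hard spins can remove seeds. Measure the protein and store single-use aliquots at minus 80 degrees.

Plate about 10,000 cells per well in a black, clear-bottomed plate coated with poly-D-lysine, filling the outer wells with PBS. The next day, add 0.3, 1 or 3 micrograms of extract in duplicate, complexed for 20 minutes in Opti-MEM with about 0.4 microlitres of Lipofectamine 2000 per well. Include untreated, lipid-only and positive wells. At 72 hours, fix in 4% paraformaldehyde for 15 minutes and stain with Hoechst, pipetting gently because these cells lift easily.

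Before booking, send me the plate type and fluorophore, and bring a practice plate of controls so we can set the focus and exposure. We would start with nine fields per well at 20x, scoring the percentage of cells with inclusions and using nuclear counts to flag toxicity. Success means a dose-dependent rise above wild type that repeats on another day, with each mouse counted as one replicate.

If the positive control fails, adjust the delivery first. If only the knock-in samples fail, try concentrating the aggregates or extending to five days at a lower cell density. The cell-free FRASE assay is a good fallback for scarce seeds.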